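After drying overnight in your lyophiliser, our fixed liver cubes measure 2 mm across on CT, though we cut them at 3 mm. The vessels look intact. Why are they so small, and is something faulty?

Most likely the cubes really have shrunk, and nothing is faulty. Freeze-drying can leave fixed liver at about two-thirds of its length, or 30% of its volume, with its architecture largely preserved, which fits your 2 mm cubes and intact vessels. The amount may differ between laboratories, so check it on your own tissue.

First, measure a dried cube with callipers or against a ruler under a dissecting microscope. If it is nearer 3 mm, check the CT voxel size, especially after binning or export, and make sure your threshold isn't trimming the edges. Measure a spare wet cube too, since fixation and ethanol both shrink tissue, and hand cutting is approximate.

Suspect thawing or incomplete freezing if the slices show collapsed sinusoids or dense, glassy patches. The usual reasons are warming during loading, which takes very little time at this size, or leftover ethanol lowering the freezing point. In that case, wash out fixative and any ethanol with several changes of water over a few hours, blot gently, and freeze rapidly, ideally in isopentane cooled with liquid nitrogen. Carry the cubes over on dry ice, load them on a metal block chilled to minus 80 °C, and apply vacuum immediately, with the condenser already cold.

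A leak or warm condenser is less likely, but the run log or a dry test run will show it. Expect roughly 0.1 mbar or lower and minus 50 °C or colder. If it can't hold those, the machine needs attention. Store the dried cubes with desiccant, as they take up moisture and can shrink further.

Next time, photograph a few cubes beside a scale before and after drying. Rehydrate one, embed it in paraffin and compare its H&E with an adjacent piece processed routinely, looking for cracks and ice damage. If you need dimensions closer to native, stain with aqueous iodine in buffer and scan them wet in a sealed tube. Your present scans should still be useful for branching patterns, but don't report diameters or vessel densities as native values, because shrinkage may be uneven.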